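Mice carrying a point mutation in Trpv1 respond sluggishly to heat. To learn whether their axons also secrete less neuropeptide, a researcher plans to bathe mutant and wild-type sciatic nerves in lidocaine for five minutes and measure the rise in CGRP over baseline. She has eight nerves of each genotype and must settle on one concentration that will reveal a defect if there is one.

Write evoked release as R = fC + N, where C is normal channel-dependent release, f is the fraction the mutant retains, and N is channel-independent release. Wild type has f = 1, so the proportional deficit is (1 − f)C/(C + N).

At 10 mM, N is nearly zero, leaving 1 − f, which exceeds 0.9 when either TRPV1 or TRPA1 is lost. At 30 mM, N grows, partly through internal calcium stores, while wild-type C + N shrinks. The deficit therefore collapses towards zero even for a dead channel. She should stimulate every nerve at 10 mM.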